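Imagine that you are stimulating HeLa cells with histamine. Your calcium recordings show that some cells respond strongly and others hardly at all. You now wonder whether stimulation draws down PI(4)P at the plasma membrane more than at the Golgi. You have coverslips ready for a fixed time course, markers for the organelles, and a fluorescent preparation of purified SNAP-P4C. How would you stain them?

Those of you who have used lipid antibodies will propose two sets, with digitonin revealing the Golgi and saponin the surface. The antibody needs that. Your probe does not, and two sets would cost you the comparison inside each of these variable cells.

Prepare just one. Add 37°C fixative, 4% paraformaldehyde plus 0.2% glutaraldehyde, for 20 minutes at room temperature. Quench with ammonium chloride and move onto ice. Apply 500 nM probe in PIPES buffer with 0.5% saponin and 5% BSA for 45–60 minutes. Wash cold and post-fix with 2% paraformaldehyde. Expect the surface, the Golgi and endosomes all in one image, and bring a marker for each.

Now subtract background and divide each cell's mean Golgi signal by its mean surface signal. Preferential loss at the surface pushes that number up. Read it as a relative index of accessible lipid. The support here is mainly qualitative, so test your index with 100 nM GSK-A1 for 30 minutes, which should raise it by depleting the surface pool.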